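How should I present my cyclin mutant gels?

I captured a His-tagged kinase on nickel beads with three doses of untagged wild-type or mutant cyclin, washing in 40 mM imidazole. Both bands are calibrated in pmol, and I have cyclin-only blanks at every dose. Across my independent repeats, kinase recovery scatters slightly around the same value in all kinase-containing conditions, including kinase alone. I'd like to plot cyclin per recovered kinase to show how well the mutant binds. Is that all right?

Best answer: Yes, go ahead. That ratio misleads when binding helps the tagged protein survive imidazole washes, because wild type then gets a bigger denominator and the mutant's defect appears smaller. Your kinase comes back equally well alone and with either cyclin, so its band is a reasonable loading control and may remove some handling noise. Subtract the matching cyclin-only blank, divide by the kinase recovered in that lane, and express mutant relative to wild type at each dose. Show the kinase recoveries too, so readers can see the justification.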